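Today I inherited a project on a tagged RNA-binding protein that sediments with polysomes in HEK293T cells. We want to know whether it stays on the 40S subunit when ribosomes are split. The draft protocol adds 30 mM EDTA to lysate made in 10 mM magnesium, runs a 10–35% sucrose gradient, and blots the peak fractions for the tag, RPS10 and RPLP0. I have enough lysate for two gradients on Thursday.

I need to define the 40S position by 18S rRNA. Taking away magnesium loosens rRNA folding, and this EDTA dose appears to remove RPS10 almost entirely. A blot of just the peaks could show an empty RPS10 lane exactly where the small subunits are. RPLP0 will probably divide between the large subunit and a pool without 28S rRNA.

Here is my revised procedure.

1. I will run untreated and EDTA-treated halves of one lysate and save everything, especially the loading zone, where I expect RPS10.
2. I will take RNA and protein from each fraction, then assign subunits from absorbance and 18S and 28S rRNA. Each gradient needs its own assignment, since treated subunits are less compact and sediment more slowly.
3. I will blot the full series beside input. RPS10 can serve in the untreated gradient, but any replacement for the treated one must first be shown to follow 18S in our buffer.
4. I will divide each band's signal by the proportion of that fraction loaded. Release is then the summed corrected signal in light fractions lacking the relevant rRNA, divided by the corrected total.
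5. I will confirm that polysomes and 80S ribosomes have collapsed and that the rRNA is intact. Full-length protein at the top would then indicate release rather than breakdown.

If our tagged protein follows 18S, that supports small-subunit association. If it moves to the top, I cannot rule out 40S binding, since a real ribosomal protein does the same. Nor would overlap with RPS10 up there count as evidence for binding.

The RPS10 behavior rests on qualitative blots from one human line at one dose, so my own fractions will be the check. I also cannot assume that released RPS10 is free of partners.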